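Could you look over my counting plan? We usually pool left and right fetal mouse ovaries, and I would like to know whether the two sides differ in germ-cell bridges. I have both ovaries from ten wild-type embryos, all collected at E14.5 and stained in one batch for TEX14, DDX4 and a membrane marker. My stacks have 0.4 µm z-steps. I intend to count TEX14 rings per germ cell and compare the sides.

Count the TEX14 rings as you propose, and compare left with right within each embryo.

TEX14 counts mislead when the samples differ in bridge maturity. The protein arrives gradually, so it misses about half of the bridges at E12.5, and a comparison with older ovaries then shows a rise that maturation alone can explain. That design calls for counting with RacGAP. Your ovaries are all wild type at E14.5, when TEX14 marks roughly nine bridges in ten, and each pair shares an embryo. Your existing stain suits the question.

1. Code the files so that the person counting does not know the side.
2. Choose sampling volumes by the same rule in every ovary, covering matching positions along its length. Your z-spacing is fine enough for bridges about 1 µm wide.
3. Count each TEX14 ring, or bar in side view, that joins two DDX4-positive cells. Include partly labeled rings, and use the membrane channel to confirm the position in three dimensions. Follow each ring through adjacent slices so that you count it once.
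4. Count germ cells in the same volumes, with a consistent rule for cells and bridges at the edges.
5. Divide total bridges by total germ cells for each ovary. Doubling this value gives the mean number of labeled connections per cell, since each bridge serves two cells.
6. Decode the files and subtract the right value from the left for each embryo. Report the mean difference with its confidence interval, using embryos as the replicates.

Label the result "TEX14-positive bridges per germ cell," and give the age and staining conditions, since labeling can vary with the antibody. If the interval excludes any difference large enough to matter in your experiments, it supports continuing to pool the two sides for this measurement.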